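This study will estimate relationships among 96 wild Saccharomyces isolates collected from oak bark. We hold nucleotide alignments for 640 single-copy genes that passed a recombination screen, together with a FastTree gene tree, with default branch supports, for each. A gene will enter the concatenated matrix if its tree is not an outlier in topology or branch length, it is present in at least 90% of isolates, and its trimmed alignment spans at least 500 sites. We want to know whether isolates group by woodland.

We considered whether the choice of gene tree program requires any adjustment to these criteria. It would if genes were admitted by mean branch support. FastTree's SH-like values run well above IQ-TREE's SH-aLRT values, so a threshold borrowed from IQ-TREE can leave such a filter removing almost nothing. None of our criteria uses a support value. We will therefore use the existing FastTree trees without recalibration and proceed as follows.

1. We will compare the gene trees by topology and branch length, and remove outliers. Alignments that produce unusually long branches will be inspected for misalignment or paralogy, and the reason for each exclusion will be recorded.

2. We will calculate occupancy as the number of isolates represented in an alignment divided by 96. The 90% rule requires at least 87 isolates.

3. We will discard trimmed alignments shorter than 500 sites.

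4. We will concatenate the remaining genes, coding absent sequences as missing data and recording gene boundaries in a partition file.

5. We will infer the concatenated tree in IQ-TREE with model selection, run five independent searches from different seeds, and keep the tree with the highest likelihood. Its branch supports will be estimated from the concatenated alignment.

6. We will repeat the inference with all genes that passed the recombination and outlier screens, to see whether the occupancy and length rules affect the result. If those rules exclude very few genes, agreement will carry little weight.

7. We will map woodland of origin onto both trees and identify well-supported clades confined to a single woodland. Groupings that differ between the trees will be described as uncertain.

The report will state the program versions, substitution models, inclusion criteria and fraction of genes retained at each stage.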